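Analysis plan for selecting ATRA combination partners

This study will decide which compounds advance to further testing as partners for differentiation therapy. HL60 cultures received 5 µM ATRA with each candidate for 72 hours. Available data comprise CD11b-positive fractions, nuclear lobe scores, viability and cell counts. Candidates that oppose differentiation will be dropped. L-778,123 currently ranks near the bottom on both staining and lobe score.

L-778,123 will be classified by granulocytic transcript induction before any exclusion decision. Sustained exposure lowers surface CD11b and lobulation even as differentiation proceeds, so the present ranking could eliminate it wrongly. Growth arrest will earn no credit, because the compound causes that alone.

Day 3 RNA will be collected from cultures given neither agent, each agent separately, or both. ITGAM, ITGB2 and JAML will be expressed as 2^(−ΔΔCt), normalized to a reference verified as stable and to untreated cells. Induction that tracks ATRA alone and clearly exceeds the other controls will count as an intact program. Only failed induction in viable cells will count as blockade. Because no threshold is validated, intermediate responses will be assessed against variation between experiments.

Parallel ATRA and combination cultures will be washed into drug-free medium at 24 hours. Surface CD11b and respiratory burst on Day 3 will provide functional confirmation, with no requirement for lobulation.

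Other candidates will retain their flow rankings, except that negatives plausibly affecting trafficking will also undergo mRNA testing.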